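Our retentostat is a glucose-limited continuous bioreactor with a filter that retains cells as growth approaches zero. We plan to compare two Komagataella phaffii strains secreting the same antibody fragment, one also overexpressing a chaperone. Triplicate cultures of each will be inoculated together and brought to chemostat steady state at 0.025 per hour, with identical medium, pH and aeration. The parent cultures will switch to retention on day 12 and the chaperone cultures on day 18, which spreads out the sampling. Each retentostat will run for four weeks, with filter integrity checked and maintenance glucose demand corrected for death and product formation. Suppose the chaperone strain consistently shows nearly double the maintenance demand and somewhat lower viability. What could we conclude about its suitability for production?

A doubling of maintenance demand is large, so first consider whether the chaperone could cost that much. Near zero growth, this yeast needs roughly 3 mg of glucose per gram of biomass per hour. Another 3 mg yields about 0.3 mmol of ATP, enough to polymerise around 7 mg of protein. A chaperone making up 2% of cell protein and replaced daily would require only about 0.4 mg per gram per hour. Its synthesis falls well short, although wasteful folding cycles or stress could add more.

Measurement error is also an unlikely explanation. Counting 10% dead cells as living would shift the estimate by only about 11%, and you correct for death and product formation. Escaping cells could distort the balance, but you check the filters.

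The remaining difference is the cultures' history. At 0.025 per hour, doubling takes about 28 hours, so the parent enters retention after roughly ten generations and the chaperone strain after nearly sixteen. Five extra generations would enrich a mutant with a 10% advantage only about 1.4-fold, making a genetic takeover improbable. Physiological change needs no such takeover, however, and those six days represent 50% longer under glucose limitation and 3.6 further volume changes. Slow growth can push K. phaffii into persistent altered states, including elongated or pseudohyphal forms, even while biomass looks steady. Once retention starts, cells scarcely divide or leave, so their starting condition could influence energy use and survival throughout the four weeks. All three chaperone cultures share that longer history, so their agreement cannot separate it from genotype.

You could not yet conclude that the chaperone strain is less suitable for production. I am sure the comparison is confounded, though unsure how much of the gap timing would explain. Stagger the inoculations so that both strains spend the same time in chemostat, which still spreads your sampling, and judge suitability on antibody fragment yield per unit of glucose alongside maintenance and viability.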